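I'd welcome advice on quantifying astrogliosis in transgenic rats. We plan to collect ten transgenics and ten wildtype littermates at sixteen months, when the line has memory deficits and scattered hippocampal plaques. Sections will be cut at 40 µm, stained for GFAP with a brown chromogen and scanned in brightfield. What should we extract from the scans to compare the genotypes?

Most people would worry about autofluorescence in brains this old, but brightfield imaging makes that irrelevant.

I would think instead about the scattered pathology, which puts differently affected cells inside one outline. Whenever one population gains while another loses, their sum understates both changes. During dendritic cell depletion in inflamed lungs, for example, an expanding inflammatory subset can replace the numbers lost from other subsets, making a successful treatment look ineffective.

Your two populations are astrocytes beside plaques and those between them. In mice, the former build GFAP-rich clusters while the latter may lose staining, sometimes leaving whole-hippocampus coverage below wildtype. You could therefore overlook real gliosis. Mouse results are inconsistent, with most labs finding increased coverage, so in rats this is a suspicion to test.

Outline the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare in seven or eight matched sections. Measure total coverage at a fixed threshold, then filter that same mask by object size to obtain clustered coverage. The mouse starting cutoff is 1400 µm², but adjust it on rat pilot images until most single astrocytes disappear and visible clusters remain. Lock it before comparing genotypes, and report both measures for every region. If masking is occurring, clustered coverage should rise while the total stays level or falls.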